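An analysis that treats every departure from normal as an event also counts ordinary noise. Crystallographers, for example, detect bound chemicals as density differing from the average of many crystals. An enzyme lacking its cofactor may have floppy loops that differ between crystals and masquerade as binding. Crystals soaked in solvent alone reveal this background.

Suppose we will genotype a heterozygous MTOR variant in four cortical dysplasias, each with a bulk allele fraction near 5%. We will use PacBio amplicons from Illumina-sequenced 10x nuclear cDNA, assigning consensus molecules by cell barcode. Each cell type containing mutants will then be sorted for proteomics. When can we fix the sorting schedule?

The schedule rests on exceptions whose background is unmeasured. Noncarrier nuclei resemble unbound crystals, and stray mutant molecules resemble the misleading density, although the mechanisms differ. With nanopore reads, barcode matching and consensus can greatly overcall mutants. PCR chimeras are one suspected cause and would precede either sequencer, so PacBio also warrants checking. Otherwise, scarce tissue might go to sorting unaffected populations.

Crystallographers can steady the protein with cofactor, whereas here the remedy lies in analysis. Before scheduling, make a strict set retaining only barcode and unique molecular identifier pairs found in the Illumina MTOR reads. Compare both sets with the expected 5–10% mutant. Book sorts from strict calls, and reserve permissive calls for expression comparisons within those types. Allow time for DNA testing before dismissing any microglia still called mutant, because laboratories disagree on whether they carry such variants.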